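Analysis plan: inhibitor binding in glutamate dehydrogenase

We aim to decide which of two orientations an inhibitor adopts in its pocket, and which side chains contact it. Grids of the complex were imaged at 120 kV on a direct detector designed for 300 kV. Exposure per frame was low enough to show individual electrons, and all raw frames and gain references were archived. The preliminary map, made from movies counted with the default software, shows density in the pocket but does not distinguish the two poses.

The pose depends on fine detail, so we will recount the raw frames before modelling. Default counting usually places each electron at its intensity-weighted centroid. At 120 kV, roughly a quarter of electrons may leave large footprints whose weak outlying charge, probably from backscattering, pulls the centroid away from the entry point. The brightest pixel locates these electrons better, and sharing the count across the footprint gives better maps still, because it suppresses high-frequency noise from uncertain positions.

1. We will gain-correct and threshold the frames, then group connected pixels into events.
2. We will reconstruct each event size separately, with equal event counts and identical particles and alignments. The cutoff, provisionally five pixels, will go where the half-map Fourier shell correlation (FSC) worsens sharply.
3. Events below the cutoff will keep their sub-pixel centroids.
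4. Every event at or above it will add 1/N to each of its N pixels, contributing one count in total.
5. Using all events and fixed alignments, we will calculate the signal-to-noise ratio, SNR = 2FSC/(1 − FSC), and plot its ratio to that from plain centroid counting. The rule rests on one detector model, so we will adopt it only if this ratio rises above one at higher frequencies.
6. We will repeat processing from motion correction onward, including particle selection and refinement. Better images also align better, and keeping the old alignments could forfeit much of the benefit.
7. We will fit both poses into the new map and compare their agreement with each half-map.

We expect a gain of a few tenths of an ångström at best, and chromatic aberration may still limit resolution. If the density supports both orientations equally, we will report the pose as unresolved.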